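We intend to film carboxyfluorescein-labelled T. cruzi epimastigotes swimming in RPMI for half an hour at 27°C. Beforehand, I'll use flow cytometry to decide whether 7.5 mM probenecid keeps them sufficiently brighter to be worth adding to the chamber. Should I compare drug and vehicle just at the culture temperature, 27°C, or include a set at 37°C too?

Testing a blocker under growth conditions can undersell it, because a target that works slowly there leaves little to block. Probenecid's effect on these parasites is indeed much plainer at 37°C, probably because untreated cells export faster. Anyone asking whether the transport exists should use that temperature, with 27°C alongside.

A weak response misleads only if you extend it beyond the conditions tested, though, and your filming will be at 27°C. If the drug saves little dye there, it is of little use to you, however well it performs when warmer. Compare drug and vehicle in RPMI for 30 minutes at 27°C alone, and decide from their median fluorescence.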